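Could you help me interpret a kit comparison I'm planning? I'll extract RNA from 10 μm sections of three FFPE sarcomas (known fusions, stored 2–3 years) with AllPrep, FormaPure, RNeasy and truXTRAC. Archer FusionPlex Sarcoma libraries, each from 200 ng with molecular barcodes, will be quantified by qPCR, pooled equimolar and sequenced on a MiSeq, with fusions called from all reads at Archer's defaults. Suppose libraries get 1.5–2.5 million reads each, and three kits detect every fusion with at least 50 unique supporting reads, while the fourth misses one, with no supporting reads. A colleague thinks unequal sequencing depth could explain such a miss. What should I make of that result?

Unique supporting reads represent distinct barcoded molecules that span the fusion junction and survived extraction, reverse transcription, ligation and amplification. A zero means either that such molecules were essentially absent from the library or that sequencing failed to sample them.

The sampling explanation can be sized. At worst, the fourth library has 1.5 million reads against 2.5 million, or 60% of the depth. An equivalent library would then give about 30 unique reads where another gave 50, and more if sequencing were approaching saturation. The Poisson chance of zero when 30 are expected is roughly one in ten trillion. Depth would need to be tens of times lower to make zero plausible.

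The signal could also vanish if that kit's sections contained almost no tumour or that one library preparation failed. Near-total tumour loss is unlikely between neighbouring sections. A poor library is more credible, because equimolar pooling gives even a low-complexity library a normal read count. Few unique RNA reads from the control genes, with short fragments and high duplication, would confirm a shortage of usable template despite the nominal 200 ng.

Unequal depth therefore would not explain this miss. The result indicates that the fourth library contained far fewer usable fusion molecules, most likely because that extraction yielded less amplifiable RNA. Downsampling all libraries to 1.5 million reads should preserve the other kits' calls. The miss counts against the fourth kit on that specimen, and repeating the extraction and library would show whether it is consistent.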